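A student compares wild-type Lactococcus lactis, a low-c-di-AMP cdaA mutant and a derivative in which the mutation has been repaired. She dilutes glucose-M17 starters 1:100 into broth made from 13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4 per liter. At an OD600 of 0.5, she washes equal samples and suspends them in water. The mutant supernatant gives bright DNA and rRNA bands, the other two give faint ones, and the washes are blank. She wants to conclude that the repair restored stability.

**1. When can a faint lane give a false impression of stability?**

It can do so when the final culture was grown in glucose-M17, heart infusion or broth with added NaCl. Low-c-di-AMP cells from those media may hold together in water despite their defect, probably because growth conditions set their turgor. Such cells should be regrown in unsalted glucose-yeast extract broth and tested again.

**2. Does that concern apply to the repaired strain here?**

It does not. Her recipe is glucose-yeast extract broth with no added NaCl, and all three strains were harvested from it. Glucose-M17 was used only for starters, with little carryover. The bright mutant lane confirms that these conditions expose the defect.

**3. What should she do with the result?**

She should compare the lanes directly and report that the repaired strain, like the wild type, releases visibly less nucleic acid than the mutant. With ordinary biological replication, that supports restored stability under these conditions, and no change of medium is needed. Her wording should stay qualitative, because the gel establishes no fold difference.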